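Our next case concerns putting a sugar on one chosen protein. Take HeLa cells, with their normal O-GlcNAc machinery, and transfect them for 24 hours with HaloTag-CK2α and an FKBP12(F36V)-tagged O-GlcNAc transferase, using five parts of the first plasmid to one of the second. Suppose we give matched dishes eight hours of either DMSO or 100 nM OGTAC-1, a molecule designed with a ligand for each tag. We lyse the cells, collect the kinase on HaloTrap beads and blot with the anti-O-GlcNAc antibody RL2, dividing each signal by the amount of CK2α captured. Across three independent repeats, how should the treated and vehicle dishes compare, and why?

The compound should attach to HaloTag through its chloroalkane and bind FKBP12(F36V) through its other end, holding the transferase beside CK2α. That raises the local enzyme concentration around an established substrate, whose main site, Ser347, lies in an accessible tail. Using less transferase plasmid helps keep untargeted glycosylation low, leaving room for an increase.

You might wonder whether the compound could instead stress the cells and stimulate their own transferase, since O-GlcNAc does rise under stress. To explain a clear increase on CK2α, though, that response would have to be substantial. At 100 nM for eight hours, ligands designed for engineered tags are unlikely to provoke it, and both dishes share the stresses of transfection and solvent. An RL2 blot of whole lysate should show little global change, and dishes lacking the tagged transferase would test the point directly.

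Another question is whether occupying HaloTag prevents capture. That would matter with a chloroalkane resin, which needs the same active site, but HaloTrap uses a nanobody that can capture the ligand-bound tag. Dividing by captured CK2α also corrects modest differences in recovery. Some recruited transferase may come down with the kinase and carry its own O-GlcNAc, but it runs well above the roughly 80 kDa fusion, so quantify that band specifically.

I would expect the OGTAC-1 dishes to show a consistently higher RL2 signal per unit of captured CK2α than the DMSO dishes, because the compound recruits the tagged transferase to the kinase. The vehicle signal need not be zero, since endogenous and unrecruited transferase can both modify CK2α. A rise of roughly twofold to severalfold is plausible, although its size will depend on that baseline and on how quickly O-GlcNAcase removes the sugar.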